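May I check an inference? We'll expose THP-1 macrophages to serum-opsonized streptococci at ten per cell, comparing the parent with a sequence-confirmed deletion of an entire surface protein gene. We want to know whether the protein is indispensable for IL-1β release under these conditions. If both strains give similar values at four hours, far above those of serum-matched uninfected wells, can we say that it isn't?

Residual protein is the familiar worry, but with the whole gene gone there can be none. Your design does resemble those in which a total hides opposite changes in number and effect per unit. In brain slices, neurons expressing the activity gene Fos give less fluorescence per spike, so equal signals in living mice probably hide extra firing. Similarly, macrophages may ingest more of an opsonized mutant, concealing weaker IL-1β induction by each bacterium.

That could well happen here, but it misleads only when the claim concerns how much a protein contributes. You are asking whether release can occur without it, and any extra bacteria ingested would lack it too.

Run the comparison as planned. If the mutant clearly exceeds the uninfected control, report that the protein is not required for IL-1β release at this input under these opsonization conditions.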